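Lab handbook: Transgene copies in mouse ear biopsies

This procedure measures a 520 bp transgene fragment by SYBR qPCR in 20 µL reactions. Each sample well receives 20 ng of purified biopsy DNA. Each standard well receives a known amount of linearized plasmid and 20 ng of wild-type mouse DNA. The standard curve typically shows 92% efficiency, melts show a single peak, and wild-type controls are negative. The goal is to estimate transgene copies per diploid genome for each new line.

Long SYBR assays can overestimate copies when nearly DNA-free standards amplify less efficiently than DNA-rich samples. Here, both contain 1 ng/µL of mouse DNA, so that mismatch is absent and the ordinary calculation applies.

1. Run triplicates with the usual master mix, because additional carrier has nothing to correct.
2. Fit Cq against log10 standard copies, using one threshold so that wells are comparable.
3. Calculate copies as 10^((Cq − intercept)/slope), staying within the standards' range to avoid extrapolation.
4. Divide by 3,300, since 20 ng represents roughly that many diploid mouse genomes.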